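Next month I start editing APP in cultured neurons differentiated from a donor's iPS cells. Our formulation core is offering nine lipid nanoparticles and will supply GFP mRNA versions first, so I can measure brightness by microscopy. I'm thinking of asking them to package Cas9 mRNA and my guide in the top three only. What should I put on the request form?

Ask for the editing cargo in the dimmer formulations as well as your top three. In neurons like these, a particle can look several times better by GFP yet achieve less than half as much editing, so your cut could remove the one you want. Specify the same chemically modified guide throughout, and dose equal total RNA into three wells apiece. Two weeks later, check survival and sequence APP. Let microscopy confirm delivery and flag toxicity, and settle on the best editor that your neurons survive acceptably.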